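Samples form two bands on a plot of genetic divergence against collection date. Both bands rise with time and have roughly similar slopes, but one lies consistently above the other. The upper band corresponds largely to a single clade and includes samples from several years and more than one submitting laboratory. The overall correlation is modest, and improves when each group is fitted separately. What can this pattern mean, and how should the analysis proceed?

Most likely, the two groups evolve at about the same rate, but the upper clade has an extra block of changes on the branch leading to it. That shifts all its members upwards and weakens the pooled correlation. Several years and laboratories make a single bad batch unlikely.

The explanations worth checking, in order, are these:

- The root may be misplaced, adding distance to one group and subtracting it from the other. Try a close outgroup and compare it with a root estimated together with the dates in BactDating, treedater or LSD. TempEst's best-fitting root is useful for exploring, but regression ignores shared ancestry and can misplace it. Rerooting can also hide a real offset, so seek support beyond a better correlation.
- Recombination may have imported many differences at once. Mask the affected tracts, using Gubbins or ClonalFrameML for bacteria, or analyse nonrecombinant regions separately for viruses, then rebuild the tree.
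- There may have been a real, temporary acceleration, as with prolonged infection or a host switch. This calls for a separate rate on the stem branch.
- A shared alignment or reference artefact may affect that clade across laboratories. Inspect the sites and recall them against a closer reference.

The quickest way to distinguish these is to check the root, then map the stem mutations along the genome. A tight cluster suggests recombination or misalignment, while dispersed, well-supported changes favour a real burst. Also check upper-band samples outside the clade for wrong dates or contamination.

If the bands merge after a justified correction, date everything together. If they persist, fit a common slope with separate intercepts as a diagnostic, remembering that tips are not independent, and run date randomisation within each group. Then use a local clock in BEAST that gives the stem its own rate, with a relaxed clock as a sensitivity check.

Should the results disagree, date each group separately and report their shared ancestor as poorly constrained. Avoid forcing one strict clock through both bands or discarding the upper clade as outliers.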